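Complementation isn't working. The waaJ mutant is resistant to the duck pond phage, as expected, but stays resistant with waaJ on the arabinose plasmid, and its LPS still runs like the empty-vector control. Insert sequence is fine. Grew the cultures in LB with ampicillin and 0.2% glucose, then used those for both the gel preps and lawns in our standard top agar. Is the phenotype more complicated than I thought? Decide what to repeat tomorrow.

Probably not. Glucose represses the arabinose promoter, and neither your cultures nor your top agar had inducer, so the cells were making little or no WaaJ. The unchanged LPS is just what you'd expect. Repeat the same experiment with arabinose and without glucose.

- Tonight, start the mutant with the waaJ plasmid, the mutant with empty vector, and the parent, ideally with empty vector too. Glucose is fine in these overnights.
- Tomorrow, wash the cells and dilute 1:100 into LB with 0.2% L-arabinose, plus ampicillin for the plasmid strains. Also grow the complemented strain with 0.02% and 0.002% arabinose, in case overexpression is harmful, and with glucose as the repressed control.
- Grow for about three hours, to an OD600 of 0.5 to 0.8, so that new LPS dilutes out the old.
- Take OD-matched pellets for the gel and pour lawns from the same cultures. Put the matching sugar in both top and bottom agar, since the lawn needs continued induction and many strains consume arabinose.
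- Spot tenfold phage dilutions and compare plaque counts with the parent.

You should see plaques return and the LPS shift back towards the parent's pattern, including the ladder if the parent is smooth. Partial restoration still counts if it depends on both arabinose and the insert.

If the LPS stays truncated, check that the construct has a ribosome binding site, because some pBAD vectors, including pBAD18, don't supply one. Next, suspect polarity on downstream waa genes, which you can address by removing any resistance cassette or supplying those genes along with waaJ. Only if the LPS is fully restored and the cells remain resistant would I look for a second mutation, by sequencing the mutant or remaking it.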